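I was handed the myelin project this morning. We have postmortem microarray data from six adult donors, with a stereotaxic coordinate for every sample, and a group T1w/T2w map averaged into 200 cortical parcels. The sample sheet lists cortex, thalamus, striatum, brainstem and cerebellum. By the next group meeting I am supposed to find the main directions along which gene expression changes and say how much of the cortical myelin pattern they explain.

My first impulse is to filter the sheet to cortex, but that belongs near the end. Cortical expression is fairly uniform, and its gradients may be short stretches of axes running through the entire brain. Partial least squares (PLS) maximizes covariance with position, so the big differences between structures can help locate those axes.

So I will keep every structure and correct donor effects across them together. Normalizing each separately would erase the contrasts I need. I will fit PLS with centered expression as X and standardized (|x|, y, z) as Y, choosing the component count by cross-validated coordinate prediction. I expect about three. My scores are T = XR, where R is the fitted rotation matrix.

Only then will I select cortical samples, interpolate their scores onto the surface, average within the 200 parcels, and regress T1w/T2w on the scores jointly.

The evidence for this ordering rests on one atlas, so I will also fit cortex alone and bootstrap the R² difference. Spin tests and a coordinates-only regression will check whether smoothness or position explains the agreement.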